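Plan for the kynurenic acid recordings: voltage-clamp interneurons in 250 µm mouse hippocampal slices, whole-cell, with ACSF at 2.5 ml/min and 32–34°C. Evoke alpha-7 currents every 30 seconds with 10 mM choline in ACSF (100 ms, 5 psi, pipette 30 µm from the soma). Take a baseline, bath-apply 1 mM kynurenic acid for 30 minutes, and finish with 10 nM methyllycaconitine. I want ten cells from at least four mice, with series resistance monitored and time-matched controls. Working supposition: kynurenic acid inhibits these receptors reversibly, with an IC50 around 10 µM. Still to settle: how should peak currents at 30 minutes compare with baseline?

I start with occupancy: 1 mM is a hundred times the supposed IC50, so simple inhibition leaves about 1% of the current. Thirty minutes of perfusion should be ample to equilibrate a 250 µm slice.

What gives me pause is that the pipette contains no kynurenic acid, so each puff dilutes the antagonist around the soma. An inhibitor of this affinity could unbind within 100 ms, so I can't rely on slow dissociation. But how much dilution would hide the block? Replacing half the local fluid leaves 500 µM and about 98% inhibition. Replacing 90% leaves 100 µM and about 91%. I would need 99% replacement just to recover half the response, and it would have to happen before the rapidly desensitising current peaks. That seems unlikely for a brief, gentle puff crossing 30 µm of tissue, especially as bath concentration is restored between puffs.

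I also wonder whether choline could outcompete the inhibitor. If they share a site, that would add some relief, but 10 mM choline is only several times its EC50 and is itself diluted on arrival. Restoring most of the peak would still require nearly complete local exchange.

Under the working supposition, I therefore expect peak currents at 30 minutes to be almost abolished, roughly 90% or more below baseline, while time-matched controls stay near their starting values. Methyllycaconitine should remove any small alpha-7 remainder. If currents instead stayed near baseline, I would doubt the supposed inhibition before blaming the puff.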